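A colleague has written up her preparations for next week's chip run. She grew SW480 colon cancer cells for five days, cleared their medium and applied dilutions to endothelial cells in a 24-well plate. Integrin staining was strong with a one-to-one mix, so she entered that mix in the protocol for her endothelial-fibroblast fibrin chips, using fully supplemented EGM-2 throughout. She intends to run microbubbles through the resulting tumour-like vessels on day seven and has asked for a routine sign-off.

Before I sign, the conditioned share should come down to about a third. Her plate shows that the medium is active, but it says nothing about whether a network will stay open. At one-to-one or above, vessels tend to grow into extreme shapes and perfuse erratically, however convincing their staining. The microbubbles might have no route across.

She should start conditioning two days after seeding, mixing 2 mL of tumour medium with 4 mL of fresh medium whose retained supplements are at 1.5 times the usual strength. Her acceptance test should be 70 kDa dextran crossing visibly enlarged, twisting vessels on day seven. If dye stalls or the gel lifts away, she should dilute further. Evidence for the threshold is only descriptive and comes from one line, so I would include a weaker mix and a matched cell-free control now.

I would also remove the VEGF and FGF supplements after day one in every chip, because that is the regimen on which a third works. Her fully supplemented version deserves a parallel pilot, with and without tumour medium, as it can support perfusable ordinary networks.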